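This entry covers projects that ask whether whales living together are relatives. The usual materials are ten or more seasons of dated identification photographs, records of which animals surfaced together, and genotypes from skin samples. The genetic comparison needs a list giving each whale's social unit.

Most people first link whales identified within two hours of each other in at least two years, then check for units joined by a single link. However, links never expire, and gradually merging units acquire enough to pass that check.

1. Treat that list as provisional, and ignore genotypes to avoid circularity.
2. For each well-observed year separately, calculate 2x/(a+b) for pairs within units, where x counts days clustered together and a and b count each whale's identification days. Pooling years hides change.
3. Divide each yearly network by eigenvector-based modularity, since values above about 0.3 suggest subdivision.
4. Count the subsets' days together and apart annually. If separation gives way to lasting, near-constant company, keep the original units and date the merger, because combining them can dilute relatedness. If association fluctuates, keep one unit and label its modules.
5. Run kinship permutation tests both pooled and split, because no validated cutoff distinguishes these histories.

Evidence on how often either occurs is thin, and sparse years cannot demonstrate cohesion.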